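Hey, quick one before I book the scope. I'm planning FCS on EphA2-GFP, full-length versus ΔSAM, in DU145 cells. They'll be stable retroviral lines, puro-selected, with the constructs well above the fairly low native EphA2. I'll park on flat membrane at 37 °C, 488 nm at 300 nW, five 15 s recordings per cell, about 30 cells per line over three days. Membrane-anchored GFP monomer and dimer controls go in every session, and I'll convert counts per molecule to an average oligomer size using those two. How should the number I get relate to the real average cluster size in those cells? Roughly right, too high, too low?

Counts per molecule reports how many fluorescent GFPs move together, so any subunit that doesn't glow goes uncounted. Your monomer and dimer standards calibrate both the day's optics and the fraction of GFP that is dark. They don't cover native EphA2, which could take places in a cluster and make it look smaller.

That would matter if native receptor were a large share of the total, but yours is well below the constructs. With random mixing, apparent size is about 1 + (n − 1)f, where f is the tagged fraction. At an illustrative tenfold excess, a dimer reads roughly 1.9 and a tetramer roughly 3.7. That is probably within your cell-to-cell scatter, and both lines have the same native background.

So your number should be roughly right, at most a little low, and fine for comparing full-length with ΔSAM. Report it as a brightness-weighted average oligomer size, since larger clusters count for more in FCS. Go ahead and book the scope.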